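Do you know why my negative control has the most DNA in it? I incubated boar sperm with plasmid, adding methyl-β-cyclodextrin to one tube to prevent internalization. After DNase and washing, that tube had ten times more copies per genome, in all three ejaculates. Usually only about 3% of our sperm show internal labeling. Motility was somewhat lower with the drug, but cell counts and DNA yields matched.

My best bet is membrane damage. Cyclodextrin strips cholesterol, which boar sperm have little of, making it a poor negative control. The possibilities, in order, are:

1. Damaged or acrosome-reacted sperm admit or bind plasmid and shield it from DNase, without changing counts or yields. Only 3% normally take it up, but any sperm can leak. At similar copies per cell, 3% leaking would hide complete inhibition, and 30% would give your tenfold rise. Lower the dose until added leakage is well below 3%, or sort out damaged cells.
2. Cholesterol loss triggers capacitation-like changes that increase uptake in live sperm. Cholesterol-loaded cyclodextrin should prevent this, though it also prevents damage.
3. Surface plasmid survives digestion in clumps. Disperse them and repeat the DNase.

To distinguish these, add an impermeant viability dye alongside labeled plasmid, then image after DNase with PNA, checking whether the extra signal is in damaged cells, intact cells or clumps. Include freeze-killed sperm. For your negative, add DNase before the plasmid, since chilling also damages boar sperm.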